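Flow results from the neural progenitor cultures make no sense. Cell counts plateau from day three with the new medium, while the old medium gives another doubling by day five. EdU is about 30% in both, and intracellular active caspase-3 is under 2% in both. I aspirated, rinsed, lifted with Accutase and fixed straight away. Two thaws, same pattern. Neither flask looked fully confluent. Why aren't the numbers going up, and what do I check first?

My best bet is that cells are dying and detaching in the new medium, and you discard them when you aspirate and rinse. Caspase-3 then looks low because you only measure survivors.

- Check the floaters first. On days three to five, pool the medium, rinse and lifted cells, spin at 300 g for five minutes, and stain with a fixable viability dye before caspase-3. Count floaters separately beforehand, including at feeds.
- If they're mostly dead, suspect exhausted or unstable supplements, and try daily feeding with fresh FGF2.
- If they're alive or forming spheres, improve the laminin coating.
- If there are few, check for cells left after Accutase, then for slower cycling by dye dilution. EdU can stay at 30% if all phases lengthen together.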